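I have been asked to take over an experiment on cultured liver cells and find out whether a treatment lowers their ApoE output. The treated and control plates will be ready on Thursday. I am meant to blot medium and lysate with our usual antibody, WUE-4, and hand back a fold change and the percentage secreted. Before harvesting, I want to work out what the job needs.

Will a given amount of ApoE give me the same signal in every lane? I can't assume so. WUE-4 under-reads sialylated ApoE, even on a denaturing blot. My medium may hold far more of that form than my lysates, which would pull the percentage down. Worse, if treatment raises sialylation, I could report a drop that never happened. Careful exposures and a standard curve wouldn't protect me.

So I need to take the sialic acid off first, and that decides how I harvest. SDS could kill the neuraminidase, so I'll lyse in 1% Triton X-100 plus protease inhibitors. If the medium needs concentrating, I'll use a 10 kDa filter and check for losses.

Then I'll halve everything, including controls and lysates. One half gets broad-specificity neuraminidase and its twin gets only buffer. I'll try an hour at 37°C, add sample buffer and load the twins side by side. That doubles my lanes, and I need one more for enzyme alone in case the antibody recognizes it.

How will I know it worked? The slow bands should drop into a faster one, and a longer or stronger digest should brighten nothing further. I must also retest linearity, since my usual loading might now saturate.

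For each sample, I'll total the ApoE bands and divide digested by mock to get its gain. My fold change comes from the digested lanes, and equals the mock fold change times treated gain over control gain. If the gains match after complete digestion, the bias cancels. Percentage secreted is 100 × medium / (medium + lysate), using digested signals scaled to the whole plate.

The evidence behind this is narrow, so I won't borrow anyone's gains. If the difference matters, I'll request mass spectrometry of unglycosylated peptides. I'll also call it net accumulation, because cells take up and degrade ApoE too.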